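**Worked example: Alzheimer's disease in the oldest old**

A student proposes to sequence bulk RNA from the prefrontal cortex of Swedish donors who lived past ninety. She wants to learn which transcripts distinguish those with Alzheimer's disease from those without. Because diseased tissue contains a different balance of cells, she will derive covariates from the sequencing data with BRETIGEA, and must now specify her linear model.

In aged prefrontal cortex, only five of BRETIGEA's six marker sets behave as coherent groups. Markers for neurons, astrocytes, oligodendrocytes, microglia and endothelium show median within-set correlations of some 0.4 to 0.8. Those for oligodendrocyte progenitor cells (OPCs) show about 0.1. A model containing every score therefore looks more complete than it is.

The student should begin with the five coherent types. This choice leaves real OPC differences uncorrected, and although it has been used, it has not been shown to outperform the full model.

To justify a sixth covariate, she needs two results from her own samples. The first is a median pairwise Pearson correlation of roughly 0.4 or more among the leading 100 OPC markers, well above that of expression-matched random genes, with the other types computed for comparison. The second is stability: across 100 estimates, each built from 25 markers randomly chosen from every type's leading 250, OPC scores should intercorrelate about as strongly as the rest do. Unless she obtains both, she should fit diagnosis with the five scores and her customary donor and technical covariates.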